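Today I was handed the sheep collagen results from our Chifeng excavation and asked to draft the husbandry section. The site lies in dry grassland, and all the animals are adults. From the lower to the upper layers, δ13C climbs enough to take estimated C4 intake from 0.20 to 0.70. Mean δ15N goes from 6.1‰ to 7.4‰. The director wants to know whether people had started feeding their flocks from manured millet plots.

I need a grazing-only prediction first. Uncultivated C4 herbs here may run about 1–5‰ above coexisting C3 herbs in δ15N, so both values could climb without manure.

I'll multiply a starting offset of 2.3‰ by the 0.50 increase in C4 intake, then subtract. That removes 1.15‰ of the observed 1.3‰, leaving far less than the offset's uncertainty. My draft will say that wild plants suffice, without ruling out millet.

Labs disagree about how general this enrichment is, so I'll check the slope of δ15N against C4 fraction in contemporary gazelle.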